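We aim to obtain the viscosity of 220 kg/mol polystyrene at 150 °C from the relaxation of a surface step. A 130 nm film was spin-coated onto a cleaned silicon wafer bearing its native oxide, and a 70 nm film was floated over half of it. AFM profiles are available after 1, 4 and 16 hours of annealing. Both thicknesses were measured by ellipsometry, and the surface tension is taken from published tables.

Such profiles arise as surface tension drives melt from the thick side to the thin side. On smooth amorphous fluoropolymer, chains this long would also slide, with a slip length near 300–350 nm, and a no-slip fit would underestimate viscosity severalfold. These films rest on bare silicon, where polystyrene effectively does not slip, so the usual analysis applies. We will fit ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] for v, confirm that the profiles collapse against x/t^(1/4), and report viscosity as surface tension divided by v, without correction.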